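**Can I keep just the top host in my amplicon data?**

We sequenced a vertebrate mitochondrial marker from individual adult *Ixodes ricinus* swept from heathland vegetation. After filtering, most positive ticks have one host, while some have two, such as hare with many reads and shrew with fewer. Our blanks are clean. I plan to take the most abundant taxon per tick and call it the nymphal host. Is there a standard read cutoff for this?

**Best answer:** No cutoff can identify the stage. Sequencing reads the same gut remnants as any other assay, and those can include the larval meal, two molts later. It may show up about as frequently as the nymphal meal. Read counts depend on degradation and amplification, so they cannot order the meals. Even your single-host ticks are ambiguous, because the newer meal may be the one you missed.

Run each extract in triplicate and rule out misassigned reads between samples. Then keep both hare and shrew, as both may be real. Investigate ticks with three or more hosts for contamination or interrupted feeding. Count each host once per tick, divide by total host detections, and present the results as shares of detected meals, "larval or nymphal, stage unresolved."

For larval hosts, sequence questing nymphs. For nymphal hosts, collect nymphs from animals.

Published support is modest and not unanimous, so test your own pipeline on adults raised on different blood at each stage, and see how often the first blood appears.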